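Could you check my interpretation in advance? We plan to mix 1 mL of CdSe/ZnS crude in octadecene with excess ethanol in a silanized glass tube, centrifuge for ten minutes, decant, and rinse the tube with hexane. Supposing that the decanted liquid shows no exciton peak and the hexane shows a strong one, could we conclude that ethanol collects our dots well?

You are making particles insoluble and expecting them to stay behind when the liquid leaves. That can fail when adhesion is all that holds them, since clumps need not stick to a surface. It happens on columns of silanized beads, where dots are held in an oil film. Ethanol leaves less of that film, and the agglomerates it makes don't adhere on their own.

Your tube, however, goes into a centrifuge. The agglomerates are driven into a pellet because they are denser than the liquid, whatever their affinity for glass, and dissolving the oil simply helps to clean them. So yes, that result would mean good collection. Keep the ethanol, spin, decant and redisperse in hexane as planned.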